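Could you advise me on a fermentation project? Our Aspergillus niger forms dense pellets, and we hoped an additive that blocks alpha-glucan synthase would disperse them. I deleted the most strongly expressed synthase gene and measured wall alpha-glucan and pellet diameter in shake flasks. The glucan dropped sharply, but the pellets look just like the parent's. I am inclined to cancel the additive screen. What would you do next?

Cancelling now would mistake one dispensable gene for a dispensable family. A paralog that makes little glucan could control clumping. In Acinetobacter baumannii, for instance, losing the polyphosphate kinase PPK1B lowers polyphosphate but spares biofilm, while losing PPK1A does the reverse.

Search your genome by protein similarity and delete each synthase. Measure pellet size even in mutants with normal glucan. If none disperses, combine deletions, and complement any that does. Results elsewhere are mixed and this may not apply to your fungus, so let those mutants decide.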